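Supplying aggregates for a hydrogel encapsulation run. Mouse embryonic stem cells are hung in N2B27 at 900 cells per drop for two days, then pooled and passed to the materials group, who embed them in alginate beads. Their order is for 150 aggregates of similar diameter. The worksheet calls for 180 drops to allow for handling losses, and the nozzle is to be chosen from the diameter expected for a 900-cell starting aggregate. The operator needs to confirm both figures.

Likely fault: The worksheet assumes that each drop produces one aggregate. Drops containing serum and LIF do, but serum-free N2B27 drops at this cell number typically produce several of unequal size. The batch will probably be more numerous, smaller and less even than ordered.

Remedy: Since similar diameters are required, seed a counted suspension into non-adherent, round-bottomed 96-well plates, where cells in N2B27 gather into one body per well. Verify this at 48 hours, measure diameters before choosing the nozzle, and keep the aggregates apart until embedding so that they cannot fuse.

If the drops are already hanging: Photograph about ten just before harvest and find the mean aggregates per drop, k. Expect 180 × k × the fraction recovered, with an average of at most 900/k founding cells each. Measure the small aggregates too, and send the materials group the whole diameter distribution. Compare the harvest with your prediction to detect loss or fusion. Evidence for this behaviour is limited and qualitative, so k must come from your own photographs.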